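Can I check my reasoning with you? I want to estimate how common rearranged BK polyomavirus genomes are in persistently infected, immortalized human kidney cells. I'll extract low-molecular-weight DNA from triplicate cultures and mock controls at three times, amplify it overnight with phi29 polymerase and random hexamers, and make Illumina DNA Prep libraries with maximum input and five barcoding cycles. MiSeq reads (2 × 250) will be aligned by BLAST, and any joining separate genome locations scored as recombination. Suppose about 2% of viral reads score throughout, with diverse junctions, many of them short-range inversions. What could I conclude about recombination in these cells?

Your scoring counts junctions whenever they formed, so the overnight amplification matters. During strand displacement by phi29, a growing 3′ end can detach and prime on a nearby displaced strand. This characteristically makes short-range inversions with a few bases of microhomology. Roughly a percent to several percent of reads can be chimeric, enough to explain your whole signal. Diverse junctions at a constant frequency also fit an artefact generated afresh in each reaction, whereas successful viral variants should give recurring junctions, often deletions or duplications in the non-coding control region.

Library preparation can add chimeras too, but tagmentation and five PCR cycles should contribute far fewer. The mocks cannot measure either background among viral reads because they lack viral template.

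The likeliest reading is that most of the 2% arose during amplification. Real recombination could lie beneath it, but you could infer neither its frequency nor its stability, and a fraction of reads is not a fraction of genomes anyway. Run cloned, circular BK DNA in mock extract through the same workflow at matched copy number, and sequence the infected extracts without phi29. Trust junctions that exceed that background and appear in unamplified DNA.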